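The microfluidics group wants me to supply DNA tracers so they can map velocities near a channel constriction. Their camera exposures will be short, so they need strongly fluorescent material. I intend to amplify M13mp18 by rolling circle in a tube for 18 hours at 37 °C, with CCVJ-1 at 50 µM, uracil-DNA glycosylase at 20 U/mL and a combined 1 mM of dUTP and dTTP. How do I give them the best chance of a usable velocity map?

I must set dUTP below 2% for the 18-hour batch. The map depends on visible tracers, and that range gives the brighter product when this reaction runs long. Larger shares look better during the opening 100 minutes, roughly speaking, so choosing from a quick trial would have me scaling up the dimmer preparation.

Before making the batch, I'll run small volumes at 0, 1, 10 and 100% dUTP, always totaling 1 mM with dTTP, and track them through hour 18. I want a signal plainly above the 0% tube as evidence of labeling. I'll note the order at 60 minutes, but the final order decides. At 1%, I can generate at most 10 µM sites, comfortably within my 50 µM of dye.

A bright tube doesn't tell me whether individual tracers will show up at their exposure, so I'll take an aliquot to their camera as well. Unless the 18-hour readings say otherwise, I'm making the batch with 10 µM dUTP and 990 µM dTTP.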